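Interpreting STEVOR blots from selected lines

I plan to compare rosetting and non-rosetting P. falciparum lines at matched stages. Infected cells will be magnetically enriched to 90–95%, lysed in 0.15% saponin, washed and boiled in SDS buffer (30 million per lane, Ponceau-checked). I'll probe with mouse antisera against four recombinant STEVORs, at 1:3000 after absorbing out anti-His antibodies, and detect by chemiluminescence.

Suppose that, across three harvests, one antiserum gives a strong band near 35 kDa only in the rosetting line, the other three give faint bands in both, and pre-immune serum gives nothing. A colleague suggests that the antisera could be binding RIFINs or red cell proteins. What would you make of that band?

Let's start with what makes the light. The secondary reports mouse antibody bound to denatured protein, so we have something near 35 kDa, a suitable size for STEVOR, that one immunisation taught a mouse to recognise. Blank pre-immune serum excludes the secondary and pre-existing antibodies, and absorption deals with the tag. Now let's imagine there is no extra STEVOR in the rosetting line and ask what else could draw this pattern.

Red cell proteins are certainly present, because saponin releases haemoglobin but leaves membranes in the pellet. However, both lanes contain nearly the same number of cells at the same stage. Even if rosettes drag uninfected cells through the magnet, 90% versus 95% purity changes the host material by only about 5%. A host band should therefore appear in both lanes, assuming the same blood supply, and could hardly go from absent to strong three times.

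RIFINs deserve more thought, since they overlap in size and some mediate rosetting, so selection could enrich one. But the families share their architecture much more than their sequence, and a blot mostly detects short linear epitopes. We would need an antiserum at 1:3000 to bind strongly to a distant relative that also happens to be raised in this line. If the families shared a dominant epitope, we might also expect the other antisera to show the difference. A chance cross-reaction remains possible, but one serum recognising its own variant is much simpler.

So we should read the band as most likely a STEVOR, the immunising variant or a close relative, that is more abundant in the rosetting line. Mass spectrometry of that gel region could name the variant if we need it. We have an association with rosetting, while surface exposure and a role in binding remain separate questions.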